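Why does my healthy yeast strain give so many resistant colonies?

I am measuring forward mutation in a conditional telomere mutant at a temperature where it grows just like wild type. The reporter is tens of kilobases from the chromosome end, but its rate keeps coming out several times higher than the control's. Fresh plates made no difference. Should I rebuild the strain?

The increase is probably real. Most cells divide normally, while a minority can resect beyond 70 kb, leaving hypermutable single strands that generate most of your mutants. Expect roughly a quadrupling at 50 kb and no increase by about 90 kb.

Before rebuilding, compare mutant and wild-type rates with the reporter at several distances, including one past 90 kb, using at least twelve cultures each. An excess that declines inward and disappears on deleting REV3 supports this explanation. Those distances derive from only one allele and arm, so yours may differ.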